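A plate feeding assay is meant to show whether bacteria need a receptor to take iron from the blood protein transferrin. Under lenient conditions, cells without the receptor thrive anyway, probably because some iron comes loose and enters by a different carrier.

A leaf-bleaching reporter is meant to track RNA spreading from veins into neighbouring cells. Plants with defective spreading can bleach regardless, probably helped by sap flow and less affected channels. Neither assay distinguishes the usual path from a detour.

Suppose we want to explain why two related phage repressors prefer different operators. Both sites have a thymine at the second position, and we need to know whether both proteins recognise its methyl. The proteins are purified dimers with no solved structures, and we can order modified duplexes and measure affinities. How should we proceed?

The obvious choice, uracil substitution followed by Kd measurement, blocks one path and checks only arrival, so a detour would go unseen.

- The methyl matches the receptor or the intercellular channels.
- Tight binding matches growth or bleaching.
- A distorted complex matches the other carrier or the sap.

If just one repressor compensates, we could report a difference in recognition that doesn't exist. Here we have no known detour to block, so we need another comparison.

Uracil can conceal methyl recognition, apparently because the complex rearranges, though the frequency is unknown. For each repressor, measure replicate affinities with T:A, U:A, C:G and 5-methyl-C:G in duplexes of about 60 base pairs. Footprint them with DNase I, without protein and at saturation. Count methylcytosine rescue with a normal footprint as support for recognition, even where uracil changes nothing.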